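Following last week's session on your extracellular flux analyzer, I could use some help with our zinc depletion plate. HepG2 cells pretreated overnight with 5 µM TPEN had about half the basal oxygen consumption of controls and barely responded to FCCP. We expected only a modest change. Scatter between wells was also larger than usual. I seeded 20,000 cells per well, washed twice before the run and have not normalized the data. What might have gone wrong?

My best bet is that the TPEN wells had fewer cells by the time of the run. Overnight exposure to 5 µM can trigger apoptosis, and loosened cells come off during washing, which would explain both the low rate and the scatter. Cell loss alone should leave the fold response to FCCP intact, though, so the survivors were probably compromised too.

1. Check for cell loss first. If you still have the plate or images, look for bare patches and count Hoechst-stained nuclei. If normalizing closes the basal gap, cell number explains it. Next time, use collagen-coated wells, leave about 20 µL behind at each wash, and image before and after washing.

2. The treatment may be too harsh. Replot each well as a percentage of its own baseline. A flat FCCP response alongside condensed nuclei or caspase activation points to dying cells. Try 1, 2, 3 and 5 µM TPEN for 4 to 6 hours and overnight, keeping the serum lot constant because it buffers zinc.

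3. The FCCP dose may be wrong for stressed cells, which can be inhibited at a concentration that suits controls. Titrate 0.25 to 2 µM in both groups, with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine in the medium. If controls also responded weakly, use fresh FCCP and check the ports emptied.

Your existing acidification data offer a quick clue. A parallel fall in ECAR suggests missing or dying cells, whereas maintained or increased ECAR suggests living cells compensating for impaired mitochondria.

For the repeat, keep 20,000 cells per well if controls were evenly spread, use at least five wells per group, and normalize to nuclear counts. Include TPEN premixed with equimolar zinc sulfate as a rescue control. A defect that persists in viable cells after normalization and disappears with zinc is probably due to chelation, but the metal could be copper, which complex IV needs. TPEN can strip copper in aerated cultures, and zinc loading blocks that too. To check, run the cell-permeant Cu(I) chelator PSP-2 at a nontoxic dose, with and without equimolar Cu(I). A matching defect with only the unloaded form implicates copper. If no TPEN dose spares viability, switch to several days in medium with Chelex-treated serum and the other metals restored, with zinc added back for controls.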